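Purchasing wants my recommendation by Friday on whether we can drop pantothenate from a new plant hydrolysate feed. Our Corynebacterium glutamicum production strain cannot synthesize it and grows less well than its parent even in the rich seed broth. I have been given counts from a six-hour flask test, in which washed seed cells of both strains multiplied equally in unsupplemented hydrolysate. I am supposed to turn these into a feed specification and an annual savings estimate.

Counts like these arise from two sources of vitamin, the feed and whatever the cells took up in the seed broth. Pantothenate becomes coenzyme A, which stays inside washed cells and is used repeatedly. Dilution allows roughly log2(Q/Qmin) doublings, with Q the initial content and Qmin the minimum needed in hydrolysate. An eightfold margin buys three doublings, enough to pass a flask test and then stall during scale-up. The weak seed growth doesn't reassure me that the cells were empty, since their needs may differ in the new feed.

My savings estimate therefore depends on repeating the test with depleted cells.

I'll start by verifying the pantothenate requirement in defined medium. Zero vitamin won't produce a seed, so I'll titrate for a concentration that restricts final density without costing viability. Then I'll grow producer and parent in that medium at both restricted and generous concentrations, which keeps the medium switch from confusing the answer.

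Each of the four seeds goes into hydrolysate with and without pantothenate. I'll titrate this addition separately, as the seed dose may be much too low. I'll count just after inoculation, note any loss on transfer separately, and calculate log2(final count/initial count). Sampling should span at least as many generations as production does, with transfers if necessary, so a late plateau can show itself.

If only the depleted producer fails and pantothenate restores it, reserves probably flattered the feed. The supplement stays, and I cost the dose needed. If rescue fails, I must look into starvation damage, delivery or a separate role for an intermediate, the last by comparing early and late pathway mutants. If the depleted producer keeps up throughout, I can examine the hydrolysate's vitamin content and confirm product yield before booking savings.

I'm borrowing this concern from growth observations on another species and cofactor, so it may prove unfounded. Friday's note will state that broth-grown cells showed no defect over six hours and that the specification awaits the retest.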